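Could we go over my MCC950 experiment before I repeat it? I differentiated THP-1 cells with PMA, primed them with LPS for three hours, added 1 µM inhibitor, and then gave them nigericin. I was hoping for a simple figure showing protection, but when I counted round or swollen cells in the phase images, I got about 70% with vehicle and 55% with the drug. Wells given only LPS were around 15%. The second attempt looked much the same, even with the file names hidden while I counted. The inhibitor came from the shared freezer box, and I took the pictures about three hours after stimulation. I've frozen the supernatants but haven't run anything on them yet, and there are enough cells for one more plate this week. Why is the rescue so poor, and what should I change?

My best bet is that your readout is hiding the protection. MCC950 blocks NLRP3, but nigericin remains an ionophore and can round or swell cells without pyroptosis, especially over three hours.

Before using the last plate, run an IL-1β ELISA on your frozen supernatants. Strong suppression means the drug worked and the problem is scoring or timing. Little suppression points to the shared stock or insufficient pretreatment. Freezing can reduce LDH activity, so save that assay for fresh samples.

For the repeat, I'd make these changes:

- Use fresh MCC950 at 1 and 10 µM, added 30 to 60 minutes before nigericin and left in. Include the shared stock at 1 µM for comparison.
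- Use about 10 µM nigericin and sample separate triplicate wells at one and three hours, since NLRP3-independent damage grows with time.
- Score PI or SYTOX uptake as a percentage of Hoechst-stained nuclei, without washing, and collect supernatants for LDH and IL-1β.
- Include LPS alone, LPS plus inhibitor, LPS plus nigericin with vehicle, and a detergent lysis control.

If possible, rest the cells without PMA for 24 hours to lower background. Should IL-1β fall while early lysis persists, suspect direct nigericin toxicity and titrate it down. For the figure, show dye uptake and IL-1β side by side, with phase images as illustration.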